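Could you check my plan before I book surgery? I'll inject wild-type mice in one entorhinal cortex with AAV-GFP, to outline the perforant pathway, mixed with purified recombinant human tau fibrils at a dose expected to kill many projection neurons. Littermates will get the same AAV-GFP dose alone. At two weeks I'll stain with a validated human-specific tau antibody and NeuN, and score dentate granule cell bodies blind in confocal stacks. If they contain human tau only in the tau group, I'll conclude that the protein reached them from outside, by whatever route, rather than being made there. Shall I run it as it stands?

The usual worry in tau spreading experiments is that a human tau transgene or vector is expressed in the supposed recipient cells, so that local synthesis looks like transfer. That requires a human tau coding sequence, and your mice have none. Your AAV might reach granule cells through leakage or some transsynaptic movement, but it encodes only GFP. Purified fibrils are not a plausible source of an expressible gene either. They could seed aggregation of endogenous tau, but that would be mouse tau, which a validated human-specific antibody should ignore.

Next I wonder about killing the projection neurons. Dying cells could release fibrils, and inoculum could diffuse from the injection site into the nearby dentate gyrus. Both would undermine a claim of synaptic transfer between living neurons, but you are claiming arrival by any route, and both qualify. Neuron loss may also thin the GFP labelling, which affects your outline of the pathway without touching the inference.

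That leaves whether the signal is really tau inside granule cells. Perforant path terminals lie in the molecular layer, away from the cell bodies you are scoring, and confocal stacks with NeuN should separate somatic signal from neighbouring debris or microglia. The GFP littermates won't have the same injury, so they are an imperfect control for autofluorescence or for endogenous IgG detected by an anti-mouse secondary. However, the main damage should be in entorhinal cortex, and the routine section without primary antibody, taken from the tau group, would reveal either artefact.

Yes, run it as it stands. I am confident that specific human tau staining inside granule cell bodies, seen only in the tau group, would mean that the protein came from outside those cells.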